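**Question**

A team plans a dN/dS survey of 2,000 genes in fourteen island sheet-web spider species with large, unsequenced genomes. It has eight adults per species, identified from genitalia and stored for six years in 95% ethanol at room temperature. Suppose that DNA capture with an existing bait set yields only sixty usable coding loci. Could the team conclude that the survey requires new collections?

**Model answer**

Misidentified juveniles are a common worry, but these are adults identified from their genitalia.

The weakness is that one indirect assay is being used to judge everything that remains in treated material. Direct assays often go untried because a treatment sounds destructive, although the feature they detect may withstand it. In splicing research, for instance, a strong detergent is expected to remove indirectly bound proteins from RNA, yet one complex stays locked in place and can still be recovered.

Here ethanol storage is the treatment, and RNA is the untested survivor. Capture targets only baited loci, so a count of sixty says nothing about transcripts. Taking it as the limit would greatly understate the collection's likely value and prompt unnecessary expeditions.

The conclusion therefore does not follow. Spiders stored like this can give about 90% recovery of BUSCO benchmark genes and thousands of shared single-copy orthologs, probably because dehydration slows RNA breakdown. The team should keep vouchers and grind a few whole animals over liquid nitrogen, extracting each with 900 µl of TRIzol and 8 µl of glycogen. It should sequence amplified cDNA from the best extracts and count complete and fragmented BUSCOs separately. Only repeated failure would justify recollecting a species.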